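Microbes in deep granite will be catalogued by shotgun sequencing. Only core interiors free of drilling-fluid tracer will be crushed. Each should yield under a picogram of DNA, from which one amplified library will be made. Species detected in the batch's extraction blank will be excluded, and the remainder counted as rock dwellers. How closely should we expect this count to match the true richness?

Review: Intrusion of drilling fluid is the obvious objection, and the tracer screen answers it. My concern is the use of one small sampling of the background as a complete census. Trace constituents come as discrete pieces, and the rarest reach only an occasional aliquot. Reagent DNA fragments could thus enter a granite library, miss the blank, and pad the count with false rock dwellers.

This is established for 16S PCR, where minor contaminants average a copy per reaction or fewer and absence from a blank proves little. For shotgun libraries it is a suspicion to test. Split a blank five ways before library preparation, and look for sporadic species and a shared dominant one. Given a shared one, accept species above its level in each sample, reject those below about 20%, and treat the remainder as likely only if absent from blanks. Calibrate that borrowed cutoff with a diluted, staggered mock community. Failing a shared contaminant, prepare replicate libraries and count only reproducible species that controls don't explain.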